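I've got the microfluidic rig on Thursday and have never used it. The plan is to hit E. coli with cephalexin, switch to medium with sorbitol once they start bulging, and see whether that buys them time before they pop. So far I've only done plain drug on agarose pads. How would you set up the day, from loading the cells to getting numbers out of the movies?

I'd make Thursday a pilot comparing a switch to drug plus sorbitol with a switch to drug alone at the same flow. Your pads can't be the control, since changing the flow can burst bulges, and even gentle flow can detach them, so they stop growing and persist, mimicking protection. Beforehand, ask the rig's owner to show you priming and loading, and use dye to time how long new medium takes to reach the cells.

1. Start the heater at 37 °C two hours early. Grow cells in your pad medium to an OD600 of 0.2 to 0.3.

2. Prepare plain medium, medium with fresh cephalexin at your pad concentration (50 µg/ml is a reasonable default), and the same drug medium with 0.3 M sorbitol. Keep nutrient strength identical, then filter and prewarm everything to limit bubbles.

3. Prime every line and load sparsely, because filaments need room. Use the chip's recommended flow, often around 1 to 2 psi on commercial pressure-driven plates, and confirm normal growth for 30 minutes.

4. Start the drug and image three to five fields in phase contrast with autofocus, every 15 to 30 seconds. Use your pad timings as a rough guide to when bulges will appear, then image every two seconds, with fewer fields if necessary.

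5. Switch when roughly a fifth of the cells have bulged, and record for another hour. Use the same trigger for the control, ideally in a parallel lane. Brief shrinkage is a handy sign that sorbitol has arrived.

6. In Fiji, correct drift and record each cell's bulge and burst frames, aiming for 50 cells per condition. For cells already bulging when the new medium arrives, plot Kaplan-Meier survival from that moment, counting survivors and washed-out cells as censored. Analyse later bulges separately. Score detachment (a gap opens or the bulge moves independently) as its own outcome, reporting the detached fraction and lifetimes with and without those bulges.

If bulges burst faster than you can exchange medium, switch shortly before they usually appear and compare bulge lifetimes instead. If sorbitol does little, try 0.5 M, checking whether slower growth explains any protection. Once it works, repeat on three separate days, and flush the lines with water after each run so sorbitol doesn't dry in them.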